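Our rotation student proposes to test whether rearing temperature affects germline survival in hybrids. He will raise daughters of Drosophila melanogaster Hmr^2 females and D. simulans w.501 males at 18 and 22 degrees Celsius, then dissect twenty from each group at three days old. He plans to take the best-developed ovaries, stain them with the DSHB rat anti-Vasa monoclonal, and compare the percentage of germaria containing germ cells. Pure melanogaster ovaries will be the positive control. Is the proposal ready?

The proposal needs a different antibody. In these daughters, the monoclonal leaves germ cells unstained from the germarium through stage 3. It would hide the occupied germaria he wants to compare, and both temperatures could appear to give near-total loss. His melanogaster control would look fine, as would any older hybrid chambers, so neither would alert him.

He should use a rabbit polyclonal that recognizes Vasa from both species. Fixing for 30 minutes in 3.7% formaldehyde and staining at 1:500 is a working recipe. He needs to add pure simulans ovaries to his controls and see germarial staining in each parent. He should then choose imaging settings on hybrid germaria and hold them constant across temperatures. Alpha-spectrin staining would give him independent evidence of germ cells through their spectrosomes and fusomes.

Even the best-developed ovaries from this cross have mostly empty germaria, so he should score plenty per female to measure the occupied minority. Approve the temperature comparison with the validated polyclonal as its scoring antibody.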